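Can a control fail while the experiment works? In screens of viral entry, signals are often divided by that from an envelope protein thought to enter all cells. Some cell lines resist it while admitting others, probably because only its route is blocked, and their scores come out too high. Trouble confined to a reference spreads to everything divided by it.

**Worked case**

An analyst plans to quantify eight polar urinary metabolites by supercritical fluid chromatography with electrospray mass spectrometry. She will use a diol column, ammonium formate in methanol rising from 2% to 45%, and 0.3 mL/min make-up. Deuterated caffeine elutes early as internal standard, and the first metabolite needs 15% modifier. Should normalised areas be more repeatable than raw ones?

Like the control envelope, her standard reaches its readout under circumstances of its own, arriving while the mobile phase is mostly CO2. Areas there can be erratic, probably through spray pulsing, even with make-up solvent and reproducible retention. The entry scores are inflated, whereas hers will jump in both directions. She should expect that normalising may worsen all eight results, making sound analyte measurements look imprecise.

She should give up some retention of the standard and start near 11%, a few points short of the first metabolite. This is a trial setting, to be verified with six injections of spiked urine at each start. The standard's raw area should become steadier while early metabolites remain separated. If it no longer clears the solvent front, or normalising still increases scatter, she needs a labelled standard that elutes among her analytes.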